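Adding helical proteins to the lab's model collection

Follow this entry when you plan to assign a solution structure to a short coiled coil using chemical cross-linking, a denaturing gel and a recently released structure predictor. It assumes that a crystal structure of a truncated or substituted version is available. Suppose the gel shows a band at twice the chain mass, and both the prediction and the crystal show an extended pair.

1. Compare the sequences behind all three results, because mutations can change assembly.
2. Treat the band only as evidence of chain number. Human TEX12's wild-type core is dimeric, yet mutant crystals and AlphaFold2 multimer give up to double its solution length. Newer predictors aren't established as either sharing or avoiding that error.
3. Obtain small-angle X-ray scattering on your uncross-linked construct, because it reveals length and thickness. Cross-sectional radii around 8–9 Å suggest two helices, and 10–14 Å four.
4. File the extended model if length, radius and the whole curve agree. For a short, thick dimer, fit folded-back alternatives.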